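A microscopist naturally assumes that every cell has a stainable nucleus. Yet after high doses of the inhibitor FDI-6, many cultured cancer cells show none with Hoechst dye. The reason is unknown, but nuclear counts exaggerate cell loss.

Similarly, concentrated cisplatin strips cultured inner ear hair cells of their identifying marker, probably by inhibiting protein synthesis, and an almost intact tissue looks devastated. Both methods mistake altered staining for disappearance.

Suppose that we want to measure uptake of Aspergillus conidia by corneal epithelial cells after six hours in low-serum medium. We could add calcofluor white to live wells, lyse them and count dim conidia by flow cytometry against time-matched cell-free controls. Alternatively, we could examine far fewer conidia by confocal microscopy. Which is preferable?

The first option equates faintness with removal from view, although stress alone can make a cell faint. Conidia correspond to the drugged cells, and epithelium to the drug. Airway cells leave external conidia weakly stained, probably by arresting germination, so cell-free gates greatly overstate uptake. The same should be suspected, though not assumed, of corneal cells.

Choose microscopy. Prelabel the conidia, fix the cocultures, stain membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes), and score complete enclosure in full-depth z-stacks. Adopt flow only if external conidia stain brightly, the populations separate, and results match the stacks, including at an early time with negligible uptake.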